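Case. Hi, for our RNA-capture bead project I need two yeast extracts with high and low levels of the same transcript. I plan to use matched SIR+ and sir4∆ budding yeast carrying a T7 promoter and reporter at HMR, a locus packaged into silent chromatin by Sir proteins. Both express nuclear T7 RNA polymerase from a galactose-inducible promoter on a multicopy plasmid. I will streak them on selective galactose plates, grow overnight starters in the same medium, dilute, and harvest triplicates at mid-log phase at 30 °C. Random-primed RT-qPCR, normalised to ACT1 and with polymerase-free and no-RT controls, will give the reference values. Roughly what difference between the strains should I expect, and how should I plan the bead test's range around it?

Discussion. Silencing at HMR can reduce native transcripts a hundredfold or more, so it is tempting to expect that here. But that figure comes from modest yeast promoters read by RNA polymerase II, which must assemble a large initiation complex. Your promoter needs only one protein to find a short site.

That alone need not abolish silencing. Sir chromatin restricts access to DNA, and T7 polymerase arriving at an already silent locus could be blocked quite well. However, your cells meet galactose on the plate and never leave it. Polymerase from a multicopy plasmid will be abundant for dozens of generations, including every time replication disrupts HMR and the chromatin must reassemble. It could enter during those windows, and repeated transcription might then hinder silencing from reforming. This is an inference about competition, but it means your SIR+ culture may be far from off.

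Could the measurement hide or create a gap instead? T7 transcripts lack normal capping and processing, but that applies to both strains, and random priming does not require a poly(A) tail. Your no-RT controls cover DNA contamination, while the polymerase-free controls reveal host transcription through the reporter. Deleting SIR4 changes mating-type expression, but I would not expect that, or ACT1 normalisation, to shift the ratio by orders of magnitude. Prolonged exposure to polymerase remains the main concern.

My prediction is that sir4∆ will be only a few times higher, around threefold, with near equality quite possible. I am moderately confident that the gap will be under tenfold, and much less sure of the exact number. A short induction after growth in raffinose might widen it, but your bead test need not depend on that.

Grow the cultures as planned, and set the range by diluting the induced sir4∆ extract into matched polymerase-free extract, keeping total RNA constant. Use undiluted, tenfold, hundredfold and thousandfold mixtures, assigning each its value by your RT-qPCR and stopping where host background takes over. Take your high and low extracts from that series, and treat SIR+ as an extra sample wherever it falls.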